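A worm geneticist would expect auxin plates simply to destroy a tagged protein. But high doses from ethanol stocks can also thin the worms' bacterial food, so underfeeding may pass for protein loss. Whether solvent or acid is responsible is unknown.

Likewise, an enzyme redesigned to use malonyl-CoA can keep making mostly its old product in propionate-fed E. coli. The redesign looks unsuccessful, but the host offers little of the new building block and plenty of its competitor.

In both, poor supply is misread as protein function.

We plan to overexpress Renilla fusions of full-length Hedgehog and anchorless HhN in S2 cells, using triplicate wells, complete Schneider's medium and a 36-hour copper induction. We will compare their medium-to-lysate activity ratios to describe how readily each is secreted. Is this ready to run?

Nobody has checked provisions, so a shortage could be recorded as a property of the construct.

| Case | Scarce supply | False conclusion |
|---|---|---|
| Worms | Bacteria | Protein loss harms them |
| E. coli | Malonyl-CoA | The redesign failed |
| S2 cells | Cholesterol | The anchor explains low release |

Insect cells cannot make cholesterol, which Hedgehog requires for self-cleavage. Trapped precursor inflates the lysate signal.

Amend the plan, because complete medium can be insufficient. Supplementation increases full-length cleavage and secretion without increasing HhN secretion. Give both constructs 1× water-dispersible cholesterol for five days before induction and during it. Blot lysates, and report processed/(processed + precursor) and the dose beside the full-length ratio.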